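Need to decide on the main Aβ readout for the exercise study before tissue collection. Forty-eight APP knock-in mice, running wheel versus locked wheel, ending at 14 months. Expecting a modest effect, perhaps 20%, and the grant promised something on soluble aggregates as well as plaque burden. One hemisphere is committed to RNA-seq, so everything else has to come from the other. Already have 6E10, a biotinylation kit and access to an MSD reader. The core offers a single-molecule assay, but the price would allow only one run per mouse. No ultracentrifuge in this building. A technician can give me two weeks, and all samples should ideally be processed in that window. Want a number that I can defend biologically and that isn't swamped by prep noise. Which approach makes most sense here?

I'd make guanidine-extracted Aβ42 on the MSD your primary readout, because it tracks deposition with relatively little prep noise. With 24 per group, you have about 80% power for a 20% change if the CV is 25%.

Fix a consistent slab for plaque staining. Homogenise the remaining cortex in ten volumes of TBS, take an aliquot into 5 M guanidine, and spin the rest at 20,000 g for an hour.

Run that supernatant on a 6E10/biotin-6E10 MSD assay as a secondary measure of TBS-extractable aggregates. It probably includes fragments of loose plaques, so a fall could mean tighter plaques rather than fewer oligomers. Check by co-staining the slab with anti-Aβ and thioflavin S. Keep homogenisation identical and mix while aliquoting. Pilot dilutions on spare tissue first, particularly with an Arctic line.

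Balance groups across batches, work blind, and run duplicates with a pooled control on every plate. Skip the single-molecule assay unless the MSD lacks sensitivity.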